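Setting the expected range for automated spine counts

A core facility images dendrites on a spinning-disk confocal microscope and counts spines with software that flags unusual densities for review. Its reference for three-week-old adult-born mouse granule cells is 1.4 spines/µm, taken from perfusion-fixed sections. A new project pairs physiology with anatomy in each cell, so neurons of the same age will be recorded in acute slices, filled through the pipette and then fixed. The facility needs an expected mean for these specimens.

Set the expectation below the reference. Bright fills reveal thin spines, and slicing can add spines in CA1, so raising it seems reasonable. However, the CA1 gain concerns unpatched neurons of another type. Young granule cells that are patched, filled and fixed can show little more than half their perfusion-fixed density. New spines may retract, although this is unproven, and no microscope can detect a spine that has gone.

Match the reference for cell age and dendritic layer, then calculate:

Expected filled density = perfusion-fixed density × 0.56.

Here the result is about 0.8 spines/µm. The factor rests on limited evidence, and sampling error alone allows roughly 0.4 to 0.75, giving means of about 0.55 to 1.05. Allow more room for a different protocol and for individual cells.

To calibrate locally, run a pilot with standardized time since slicing, filling duration and fixation, and divide the filled mean by the perfused mean. Store a separate reference for each preparation and never pool their densities. When relating experiments across preparations, use treated-to-control ratios, which transfer better than absolute counts.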